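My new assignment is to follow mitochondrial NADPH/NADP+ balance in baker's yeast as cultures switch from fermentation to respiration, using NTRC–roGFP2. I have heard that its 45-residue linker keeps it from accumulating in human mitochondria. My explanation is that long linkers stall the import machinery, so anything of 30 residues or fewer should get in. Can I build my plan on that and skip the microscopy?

I cannot rely on that rule. Import probably does fail, but the 45- and 30-residue linkers also differ in sequence, so length may not be responsible. The shorter version is known to reach HeLa mitochondria and leaf chloroplasts, which makes it my first candidate for yeast without guaranteeing success. If it stayed outside, I could mistake cytosolic changes for mitochondrial ones.

I will image both versions against a mitochondrial marker, with the same vector and presequence, and try further shortening first if neither gets there. Measurements will start once I have confirmed mitochondrial localization.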